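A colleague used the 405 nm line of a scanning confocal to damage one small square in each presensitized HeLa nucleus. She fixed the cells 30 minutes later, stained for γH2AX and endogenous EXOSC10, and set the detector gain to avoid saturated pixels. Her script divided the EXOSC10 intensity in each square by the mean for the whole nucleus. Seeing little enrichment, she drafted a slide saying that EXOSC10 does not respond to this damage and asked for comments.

Sensitizing, irradiating and staining is the standard routine, but it tends to miss recruitment of EXOSC10. The protein is packed into nucleoli, so these set her gain, raise her nuclear mean and probably hold back protein that could otherwise reach the square. Changing the script would not free that pool.

She should withhold the slide and repeat the experiment after one hour in 40 nM actinomycin D, with the drug still present on the microscope. Suppressing ribosomal RNA synthesis shifts EXOSC10 into the nucleoplasm. The concentration has to remain selective for RNA polymerase I, because inhibiting polymerase II as well impairs the very recruitment she is seeking.

Support for this step is qualitative and comes from laser stripes in HeLa cells, so her confocal squares need a pilot. It should include irradiated cells without drug, plus unirradiated cells with and without drug to check redistribution and background γH2AX. She can then report the fraction of γH2AX squares containing EXOSC10, noting that their brightness may not reflect what happens in untreated cells.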